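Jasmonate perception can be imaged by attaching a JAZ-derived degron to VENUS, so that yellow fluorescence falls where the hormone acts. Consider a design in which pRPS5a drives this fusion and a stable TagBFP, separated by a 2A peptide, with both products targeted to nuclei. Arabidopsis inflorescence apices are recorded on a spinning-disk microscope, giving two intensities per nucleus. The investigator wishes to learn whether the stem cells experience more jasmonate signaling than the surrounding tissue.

The comparison requires a second plant line that shows what the ratio does without hormone-driven degradation. Although 2A linkage provides equal production, pRPS5a-driven VENUS-2A-TagBFP has a lower fluorescence ratio at the center of this meristem even when it carries no degron. Any sensor on this backbone can therefore overstate stem-cell signaling, whichever hormone it detects. The cause is unresolved, and the size must be measured with your own plants and microscope.

1. Build the control, retaining the promoter, fluorophores, linker and localization. A hormone-insensitive degron is the closest match, but such a construct can be silenced, so make a degron-free version as well. Verify meristem expression in the generation to be imaged.

2. Record both lines under identical conditions. Compute R = VENUS/TagBFP for nuclei in a single layer. Register the apices by primordium position and by their centers, preferably marked with CLV3.

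3. Divide each control apex's values by its peripheral median, then average across plants in bins fine enough to resolve the stem-cell domain. Present this baseline, B(x), next to the sensor map. Regions where it is flat need no adjustment.

4. Compute R′ = R/B(x) and plot signaling as C − R′, choosing one constant above all ratios, such as 3. This adjustment is reasoned rather than validated, and it supposes the same multiplicative bias in both lines.

5. Make the decisive test with uncorrected R. Obtain each plant's center/periphery ratio, divide the sensor mean by the control mean, and bootstrap plants from both lines for a confidence interval. Only a quotient convincingly below one supports elevated central signaling. Without the control, a dip's meaning stays open.

6. Apply jasmonate, which should reduce the sensor ratio and leave the control alone. Seek independent evidence too, bearing in mind that degradation reflects receptors as well as hormone concentration. A real central signal can coexist with the artifact.

A different promoter, fluorophore pair or tissue requires its own baseline.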